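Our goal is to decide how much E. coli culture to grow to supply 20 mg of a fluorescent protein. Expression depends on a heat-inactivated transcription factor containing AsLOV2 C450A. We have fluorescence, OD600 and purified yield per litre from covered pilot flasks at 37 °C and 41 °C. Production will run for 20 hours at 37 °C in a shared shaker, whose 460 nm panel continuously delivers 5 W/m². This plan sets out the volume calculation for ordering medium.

The volume depends chiefly on whether the factor remains active during production. Scaling directly from the covered 37 °C pilot assumes that C450A makes the panel irrelevant. The mutation is adequate protection for short handling, but hours of blue light can drive the hybrid into its off state, even in aerated flasks.

1. Establish the exposure. The dose is 5 W/m² × 72,000 s = 360 kJ/m². An overnight dose of about 350 kJ/m² is enough for switching, and the minimum is unknown. We will therefore treat uncovered production cultures as repressed.

2. Estimate the shortfall. We will calculate R as fluorescence per OD at 37 °C divided by that at 41 °C, using the covered pilots. Because heat and light both inactivate the factor, R provides a first guess at light repression, likely around tenfold or more. This is an inference, and the evidence for light switching covers few constructs.

3. Calculate the volume. If Y is the covered 37 °C yield in mg per litre, shielded production needs 20/Y litres. Uncovered production would need roughly 20R/Y litres, assuming similar final density and recovery.

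4. Choose the condition. We will wrap the production flasks in foil, leaving gas exchange unobstructed, and order medium for 20/Y litres plus our usual margin. Brief unwrapping for sampling requires no allowance.

5. Verify before scaling up. Small wrapped and unwrapped cultures will run for the full 20 hours in the production shaker, alongside insert-free and factor-free strains. We will measure broth temperature, since lamp heating could also reduce output. A hybrid that falls toward background only when unwrapped, at unchanged temperature and with the insert-free strain still high, confirms the need for shielding.

If shielding proves impractical, the order will be based on yield measured under the panel for the full production period.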